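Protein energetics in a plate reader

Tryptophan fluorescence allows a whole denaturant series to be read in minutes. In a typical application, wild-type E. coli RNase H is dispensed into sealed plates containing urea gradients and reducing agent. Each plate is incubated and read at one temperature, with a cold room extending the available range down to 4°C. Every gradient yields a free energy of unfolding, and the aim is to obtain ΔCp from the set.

Measure at five or more temperatures from 15°C upward, and keep colder plates out of the fit until they have been checked against it. Below 15°C, the apparent two-state ΔG of this protein flattens instead of continuing downward. Since ΔCp is read from curvature, those points lower the estimate, by something like a quarter if only a cold, a middle and a hot plate are used. Three temperatures also fit the model exactly, concealing the error.

The flattening depends on a single cysteine and persists in 1 mM TCEP. A normal curve from the cysteine-free variant therefore cannot validate the range.

1. Prepare duplicate gradients of the actual construct at 15, 25, 35, 42 and 50°C, confirming that it stays soluble and has a native baseline. Add plates at 5 and 10°C as tests.

2. Give cold plates at least a night to equilibrate. If warm wells aggregate, incubate more briefly and verify that midpoints from two incubation times match within about 0.1 M.

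3. Fit the main series to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are absolute, Ts marks peak stability, and ΔHs is the unfolding enthalpy at Ts.

4. Compare the test plates with the extrapolated curve. Exclude and report a range that departs systematically by more than replicate and prediction uncertainty. As plateau points are removed, ΔCp should increase and then stabilize.

5. Include a thermal midpoint as ΔG = 0 only if heating is reversible, for instance with 80% or more of the CD signal returning on cooling. The wild type does not meet this condition at pH 5.5.

6. Bootstrap within temperatures for an interval. Because this misses model bias, also examine residuals and state how the cutoff affects ΔCp.

The plateau is established for one protein and remains unexplained. With another, locate any cutoff afresh and retain cold points that follow the curve, since they constrain ΔCp strongly.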